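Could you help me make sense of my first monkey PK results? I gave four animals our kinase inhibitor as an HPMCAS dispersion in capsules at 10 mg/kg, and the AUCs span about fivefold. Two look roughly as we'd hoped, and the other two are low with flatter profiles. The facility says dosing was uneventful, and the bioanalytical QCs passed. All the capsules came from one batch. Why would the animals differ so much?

My best bet is that the capsules dispersed and left the stomach differently in each animal. HPMCAS powder can form a slowly wetting plug inside a capsule, and low, flat profiles fit slow or incomplete release. Four animals dosed once can't establish that, though, and wide scatter is common in monkeys.

I'd consider these causes, in order:

- The capsule contents may have clumped. Watch a few capsules for 30 minutes in acid, then in FaSSIF, alongside loose powder. If a lump persists, blend the dispersion about 1:1 with microcrystalline cellulose or mannitol and add 5 to 10% croscarmellose.
- Stomach conditions may have differed. Gastric pH varies widely in monkeys, which matters for weak bases such as most kinase inhibitors, and leftover food delays emptying. Compare release after pH 2 and pH 5 gastric stages. If it differs, pentagastrin pretreatment, typically 6 µg/kg intramuscularly about 30 minutes before dosing, helps standardize acidity.
- Some of the dose may have been lost. Monkeys can pouch capsules or vomit unnoticed, so ask how swallowing was confirmed, and dose by tube with a 5 to 10 mL water flush.
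- First-pass metabolism may differ, although that usually changes the height of the curve more than its shape.

Before dosing again, overlay the profiles on a log scale. Later peaks and shallower tails in the low animals suggest slow absorption, whereas parallel curves suggest a smaller fraction reached the circulation. Higher metabolite-to-parent ratios in leftover plasma would point to metabolism. Check, too, that sampling ran long enough to capture the flat profiles' AUC. If you used the HF grade and the animals had eaten, also test release in FeSSIF-V2 at pH 5.0 and 5.5 as well as the usual 5.8. A fed monkey's intestine can be that acidic, which may leave the polymer undissolved while the drug crystallizes inside it.

Then run a crossover in the same four animals, comparing capsules with a fresh suspension of the dispersion in 0.5% methylcellulose. Fast them overnight, feed at four hours, and allow about a week's washout. If the suspension closes the gap, fix the capsule. If the same two stay low, try pentagastrin, then an IV dose to separate clearance from bioavailability.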